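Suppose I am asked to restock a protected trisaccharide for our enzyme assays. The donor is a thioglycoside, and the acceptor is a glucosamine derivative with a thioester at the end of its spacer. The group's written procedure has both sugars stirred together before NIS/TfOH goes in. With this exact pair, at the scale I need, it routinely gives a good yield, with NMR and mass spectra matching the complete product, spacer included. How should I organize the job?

The thioester makes me pause for a moment. When an N-carbamate-protected disaccharide thioglycoside is premixed with an N-acetylglucosamine acceptor carrying such a linker, adding promoter gives little product. The answer there is to activate the donor alone with p-toluenesulfenyl chloride and AgOTf, then add the acceptor. With an unfamiliar pair, I would have that in mind.

But my pair is already known to couple well when mixed. The procedure covers the same two compounds, the same promoter and the same scale, and the spectra show that the spacer comes through. That answers the question I care about directly. Exposing the acceptor to promoter on its own would not change my decision, and a new addition order would mean reworking a preparation that already does its job.

So my plan is the ordinary one.

1. I will weigh out donor and acceptor in the recorded ratio and dry them under vacuum.
2. I will dissolve them together in the specified dry solvent, under inert gas, and stir them with freshly activated molecular sieves.
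3. I will bring the flask to the written temperature, then add NIS followed by TfOH in the usual amounts.
4. I will follow the reaction by TLC until the limiting partner is used up.
5. I will neutralize the acid, filter off the sieves, wash with aqueous thiosulfate to remove iodine, and dry and concentrate the organic layer.
6. I will run the usual column, weigh the product, and record the spectra that we take for every batch.

Nothing needs adding to the schedule. I will book the hood, put the sieves in to activate, and run the premixed coupling as written.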